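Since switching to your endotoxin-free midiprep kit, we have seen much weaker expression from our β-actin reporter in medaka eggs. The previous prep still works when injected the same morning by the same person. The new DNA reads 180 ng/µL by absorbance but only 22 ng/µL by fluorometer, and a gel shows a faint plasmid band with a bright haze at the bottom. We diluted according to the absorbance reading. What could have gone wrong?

The likeliest problem is RNA carryover in the new prep. Absorbance counts RNA as well as DNA, whereas a dsDNA fluorometer assay largely ignores it, and the bright haze at the bottom of the gel is typical of RNA fragments. By diluting from 180 rather than 22 ng/µL, you probably injected about an eighth of the intended plasmid.

To confirm this, treat an aliquot with DNase-free RNase A for 30 minutes at 37 °C and run it beside untreated material. If the haze disappears, it is RNA. If it persists, suspect degraded DNA and make a fresh prep.

Most often, RNase A was left out of the resuspension buffer or has lost activity in storage. Otherwise, too large a pellet may have overloaded the prep. Add fresh RNase A, typically to 100 µg/mL, store that buffer at 4 °C, and keep within the recommended culture volume. If RNA still comes through, send technical support the lot number and gel image.

To rescue this batch, treat it with RNase, repurify it, and elute in a small volume, since 22 ng/µL leaves little room for dilution. Dose by fluorometer and inject alongside the old prep, measured the same way. Matching expression will confirm the fix, and the old prep can cover urgent experiments meanwhile.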